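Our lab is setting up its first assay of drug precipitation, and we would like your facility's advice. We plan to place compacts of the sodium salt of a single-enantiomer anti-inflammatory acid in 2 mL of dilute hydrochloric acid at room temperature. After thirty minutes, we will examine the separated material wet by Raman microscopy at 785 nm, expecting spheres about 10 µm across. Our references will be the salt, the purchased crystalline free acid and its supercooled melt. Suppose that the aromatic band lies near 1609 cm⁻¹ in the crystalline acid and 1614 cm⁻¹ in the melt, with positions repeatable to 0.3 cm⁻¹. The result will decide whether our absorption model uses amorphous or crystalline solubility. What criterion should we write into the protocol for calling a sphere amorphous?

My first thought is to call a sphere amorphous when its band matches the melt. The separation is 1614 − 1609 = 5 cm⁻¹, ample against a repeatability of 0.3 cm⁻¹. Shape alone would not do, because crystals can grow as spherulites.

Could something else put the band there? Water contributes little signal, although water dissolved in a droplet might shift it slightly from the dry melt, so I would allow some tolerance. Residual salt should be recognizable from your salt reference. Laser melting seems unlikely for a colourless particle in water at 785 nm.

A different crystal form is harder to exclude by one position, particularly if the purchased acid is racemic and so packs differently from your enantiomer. Even with the right enantiomer, do I know that your droplets would crystallize into the purchased form? I do not, since rapid precipitation can favour a metastable polymorph. Nothing prevents its aromatic band from coinciding with the melt's. I might notice sharper peaks elsewhere, but without its spectrum I cannot say how obvious they would be in a partly converted sphere. A wrong call would put too high a solubility into your model.

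I want evidence that needs no matching reference. Nearly all drug crystals are birefringent and liquid droplets are not, so crossed polarizers should supply it cheaply.

I would write: “Score a sphere as amorphous only if its interior remains dark throughout rotation between crossed polarizers and its full Raman spectrum reproduces the melt's broad bands without extra peaks or shoulders. Make both observations wet, immediately after sampling. Score birefringent spheres as ordered and the remainder as unassigned.”

My one precaution is to confirm that similarly sized reference crystals appear bright with those optics. I would then be fairly confident in using amorphous solubility for this time point, provided most of the separated material passes.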